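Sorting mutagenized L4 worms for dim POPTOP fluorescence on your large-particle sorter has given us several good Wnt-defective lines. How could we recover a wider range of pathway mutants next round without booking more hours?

Collect the bright tail as well as the dim one. Bright animals can reveal negative regulators such as pry-1, and also activators that dim sorting misses: in the L4 somatic gonad, reducing lit-1 function can brighten POPTOP, probably because POP-1 builds up in nuclei. This varies with tissue and stage, so check where a temperature-sensitive lit-1 mutant, shifted for the last day, falls on your sorter. Start with the top 0.1 to 0.5%, plotting fluorescence against time of flight so that you aren't just selecting bigger worms. If you can only sort one gate at a time, divide your existing hours between them. If the instrument records profiles along the body, also collect animals with misplaced peaks, which can have normal total signal.

Split the mutagenized population into 10 to 20 independent pools and keep one line per phenotype from each, so you recover fewer siblings. Tight synchronization and clean washes will save enough sorter time to help cover the sample changes. Keep the size gate generous, though, because many mutants are small or slow.

Strong Wnt mutants are often sterile or maternal-effect lethal, so you may already be sorting them and losing them afterward. Keep each source pool, and when a promising animal leaves no viable progeny, single its relatives to find heterozygotes. This is practical only with small pools.

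Before sequencing, retest the progeny under a fluorescence dissecting scope and run complementation tests against your existing lines. Check POP-1 localization and a fate readout such as seam cell number before deciding whether a bright line has more signaling or less. If the same genes keep returning, screen in a weak Wnt mutant background to expose redundant components.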